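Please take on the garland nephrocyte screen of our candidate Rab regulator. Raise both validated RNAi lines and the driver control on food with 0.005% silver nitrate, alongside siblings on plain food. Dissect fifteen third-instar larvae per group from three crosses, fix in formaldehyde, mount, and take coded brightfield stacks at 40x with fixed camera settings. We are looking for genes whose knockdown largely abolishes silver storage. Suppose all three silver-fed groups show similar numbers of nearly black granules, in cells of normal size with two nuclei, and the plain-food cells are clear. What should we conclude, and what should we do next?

Dark granules in both knockdowns would look like a straightforward negative, provided the darkness really is stored silver. Silver nitrate is toxic as well as being a tracer, so I wonder whether stressed cells could make pigment or take up metal through damaged membranes. Normal size, two nuclei and discrete granules matching the driver control give me little reason to think so. The clear plain-food cells also argue against pigment caused by the RNAi or the fixation alone.

Formaldehyde can reduce silver as well as fix tissue, and light can darken it further, so some of the blackness might develop after dissection. But the silver would still have to be in the cells, and processing is unlikely to give nearly empty cells a normal number of granules. Silver in the food could also slow feeding or development and alter the dose, although that would more readily create a false difference than make three groups agree.

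The real limit is that nearly black granules have little contrast left to give, and they accumulate over days. A cell taking up silver at half the normal rate might end up looking the same. That would matter if I were measuring endocytic rate, but the screen asks whether storage is largely abolished, and such cells should be obviously pale. Residual protein or a redundant regulator could also sustain storage. Two validated lines make simple knockdown failure less likely, though they cannot stand in for a null.

I would conclude, with reasonable confidence, that knocking down this candidate does not largely abolish silver storage under these conditions, leaving subtler trafficking roles open. Fifteen larvae per group from three crosses is enough for an effect that large. I would record it as a non-hit, keep the coded stacks and move on to the next candidate without further assays.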